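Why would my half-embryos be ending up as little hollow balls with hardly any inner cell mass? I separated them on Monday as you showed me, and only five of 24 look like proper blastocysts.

Most likely they have too few cells inside when they cavitate. Halves keep the original schedule with half the cells, so some become nearly empty trophoblast vesicles even with perfect handling. Still, five of 24 is low for fertilized mouse embryos split at the 2-cell stage, so I'd check these in order:

- You may be underscoring them, because a small inner cell mass is easy to miss. Look on Wednesday and Thursday, rolling each one over, then stain for SOX2 and CDX2 with DAPI. A cluster of SOX2-positive cells means it is there.
- Culture may be slowing division, which halves tolerate badly. Use fresh medium, equilibrated overnight, in microwells or roughly 5 µL drops under oil, with 5% oxygen if available. KSOM with amino acids usually gets fertilized halves to blastocyst, but a single-step human IVF medium such as SAGE 1-Step may give more cells, including epiblast, so compare them side by side.
- Separation may have stressed them. Remove them from acid Tyrode's as soon as the zona goes, wash three times, and handle five or so at once at 37°C.

Next time, grow intact and zona-free unsplit controls singly alongside. Poor intact embryos implicate culture or the batch, poor zona-free ones implicate zona removal, and poor halves alone point to splitting or a medium that is marginal for halves. If that persists, try F1 embryos.

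Keep sisters identified, too, because one often makes more epiblast than the other, even in good culture. And tell me if these were parthenotes or split at four cells, as I'd then expect worse results. For parthenotes I'd change medium first, since their halves can fail in KSOM that supports whole ones.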